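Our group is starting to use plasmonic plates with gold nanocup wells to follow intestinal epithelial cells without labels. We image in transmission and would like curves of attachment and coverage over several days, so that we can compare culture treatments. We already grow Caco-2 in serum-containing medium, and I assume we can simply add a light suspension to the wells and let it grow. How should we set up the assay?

Two choices matter most: a thin polyethyleneimine (PEI) film and enough cells. Only cell material almost touching the gold registers, so loose attachment means weak curves. For Caco-2, PEI tends to outperform serum on bare gold, as well as collagen IV and poly-L-lysine. In a 96-well format, 20,000 cells give a steady reading, while 10,000 or fewer give scattered signal.

Incubate sample and blank wells with 50 µL of sterile PEI at 100 µg/mL for two hours at 37°C, then remove toxic free polymer with two sterile water washes. Take the baseline afterwards, in warm treatment medium, since coating and medium both alter refractive index. Swap in 100 µL of the same medium carrying 20,000 cells.

Collect frames every 15 minutes for 72 hours. Using your most sucrose-responsive colour channel, subtract mean cell-free background and follow area and amplitude.

Experience elsewhere is mixed, so first compare coatings against bare gold and titrate PEI and cell number. Keep some uncoated wells in treatment comparisons, as PEI could hide differences in attachment.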